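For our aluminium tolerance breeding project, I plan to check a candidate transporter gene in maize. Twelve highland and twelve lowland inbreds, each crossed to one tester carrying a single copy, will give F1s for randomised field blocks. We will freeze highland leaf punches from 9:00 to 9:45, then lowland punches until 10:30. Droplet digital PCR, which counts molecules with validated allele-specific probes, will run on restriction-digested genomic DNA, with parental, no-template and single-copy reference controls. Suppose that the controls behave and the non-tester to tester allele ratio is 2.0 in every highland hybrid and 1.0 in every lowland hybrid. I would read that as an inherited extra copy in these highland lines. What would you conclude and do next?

Your reading depends on the ratio reflecting what each parent transmitted, and the obvious challenge is that every highland sample is frozen before every lowland one. Could the time of morning produce the difference?

For RNA it easily could, since transporter expression can follow light and the clock. With genomic DNA, one allele would have to be replicated or recovered twice as well as the other in the same nuclei. Endoreduplication copies both homologues, leaving their ratio alone. Earlier replication of one allele would affect only the few leaf cells in that part of S phase, and could hardly give 2.0 in twelve hybrids and then 1.0 after 9:45. I would drop that explanation and keep your schedule.

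A ratio can also double because its denominator halves. However, the tester allele is the same in every cross, the probes are validated, and your single-copy reference already shows whether it is counted at the expected dose. Highland sequence variation under a primer would tend to lower the non-tester count. Incomplete digestion would leave tandem copies in one droplet, hiding a duplication. Neither would create your result.

Could the inbred parent's genome be overrepresented as a whole? Maize endosperm has two maternal genomes to one paternal, which would give exactly this ratio, but you are sampling leaves. Accidental selfs would lack one allele altogether, and pooling them with true hybrids would not give the same integer twelve times. The parental controls also measure copy number independently of the cross.

I would therefore conclude, with high confidence, that these highland lines transmit two copies of the assayed sequence and the lowland lines one. Whether the extra copy is functional or improves tolerance remains open, because the two groups will differ at many other loci.

Run the experiment as planned. If you get that result, cross a highland line with a lowland line and test whether copy number segregates with root growth under aluminium, relative to growth without it.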